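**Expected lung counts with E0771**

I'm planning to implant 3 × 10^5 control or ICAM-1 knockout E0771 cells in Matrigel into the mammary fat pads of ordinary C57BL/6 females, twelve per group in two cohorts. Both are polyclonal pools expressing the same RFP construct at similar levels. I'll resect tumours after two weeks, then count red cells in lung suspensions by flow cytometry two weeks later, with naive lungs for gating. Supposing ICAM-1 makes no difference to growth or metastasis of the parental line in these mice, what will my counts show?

If this experiment gave you a false difference despite clean gates and matched fluorescence, I would look first at the immune response to RFP. It is foreign to these mice, and two weeks of primary tumour growth allows time to prime T cells. They could remove red cells from the lung or favour cells that have silenced the reporter, and naive lungs would reveal neither.

Both pools carry the same antigen at similar levels, though, so that pressure should mostly lower both counts together. To separate the groups, it would have to depend on ICAM-1. There is a route, because ICAM-1 helps cytotoxic lymphocytes grip targets through LFA-1, so knockouts might escape more readily. But E0771 is already immunogenic, and under your supposition ICAM-1 makes no difference with that existing immunity in place. RFP would have to add a strong response with a new dependence on ICAM-1, probably shifting burden by roughly twofold or more to stand out from the scatter. That is possible, but less likely than a shared effect. A fitness cost from RFP or its insertion is less worrying still, since expression is matched and polyclonal pools average over integration sites.

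The other weak point is the detection floor. Spontaneous E0771 metastasis can be sparse, and any rejection would reduce it further. If most lungs resembled naive ones, equal counts would say little, but your gating controls will make that visible.

I would expect similar red-cell counts in the two groups, with broad overlap, some lungs near background and a few high values, and no consistent difference across cohorts. Absolute burdens may be lower than unlabelled cells would produce. Your comparison is reasonable as planned, provided the control lungs give counts clearly above background.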